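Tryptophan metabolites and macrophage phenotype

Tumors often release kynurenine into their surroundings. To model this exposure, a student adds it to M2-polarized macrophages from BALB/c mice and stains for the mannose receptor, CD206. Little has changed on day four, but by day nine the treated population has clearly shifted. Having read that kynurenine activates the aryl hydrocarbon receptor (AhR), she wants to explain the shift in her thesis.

The compound added to a dish may differ from the one that acts days later. Macrophages process kynurenine through kynurenine 3-monooxygenase, kynureninase and 3-hydroxyanthranilate dioxygenase to yield quinolinate, the likely cause of this slow shift. In the current model, released quinolinate stimulates NMDA receptors, Foxo1 is phosphorylated and lost, and PPARγ is freed to raise CD206.

The student should therefore interrupt the pathway before studying any receptor. She gives wild-type and kynureninase-deficient macrophages vehicle, kynurenine or quinolinate, using 20 µM of either metabolite, and stains on days six and ten. She also measures quinolinate by mass spectrometry to establish that the deletion reduces its production.

An earlier response to quinolinate is suggestive, but the deficient cells decide the matter. They should lose the kynurenine response and retain the quinolinate response. Supplying the product is essential because it shows that these cells can still raise CD206. Should kynurenine work despite a confirmed block, direct action or a different product becomes more plausible.

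The NMDA receptor's role rests largely on drug experiments and deserves a knockdown check. AhR may still contribute, and timing may vary between macrophage preparations.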